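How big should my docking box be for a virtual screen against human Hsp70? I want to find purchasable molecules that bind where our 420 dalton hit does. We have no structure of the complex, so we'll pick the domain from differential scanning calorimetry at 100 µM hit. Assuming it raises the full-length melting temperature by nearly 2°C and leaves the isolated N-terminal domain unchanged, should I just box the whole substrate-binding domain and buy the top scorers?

Those data wouldn't tell you which domain to box, and that matters far more than box size. At 100 µM, plain CHAPS detergent lifts the melting temperature of full-length Hsp70 by 1–2°C and doesn't move the N-terminal nucleotide-binding domain. Docking will return top scorers wherever you aim it, so it won't alert you to a wrong choice.

Start by improving the calorimetry. Prepare both constructs at 7.5 µM in the same buffer with 1% DMSO. Scan triplicates with vehicle and with 100 µM each of your hit, CHAPS and a known binder such as ADP, in separate samples. Get the shifts by subtracting the corresponding construct's vehicle melting temperature. Results aren't uniform across labs, so look at the magnitude and direction of your own CHAPS shifts.

If CHAPS gives the same pattern as the hit, consider the location unknown. That doesn't make the hit worthless, as a weak but real site could behave that way too. If CHAPS gives no shift or an opposite one, the substrate-binding domain is still a contender.

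Then test for saturation, however the melts turn out. For surface plasmon resonance, immobilize each construct and run a twofold series down from 200 µM, provided the hit stays soluble. Include the known binder as a positive control. Work out the ceiling for one site:

Maximum response = immobilized protein response × (compound molecular weight / protein molecular weight).

For your hit on 4,000 response units of 70 kDa protein, that comes to 24 units. Look for a curve that flattens at or below the ceiling. Isothermal titration calorimetry also works if you subtract the heats of dilution. With either technique, a lack of saturation leaves weak and nonspecific binding both on the table.

If binding saturates and requires the substrate-binding domain, box that domain and run your screen. If it doesn't, put the purchasing budget toward a structure of the complex first.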